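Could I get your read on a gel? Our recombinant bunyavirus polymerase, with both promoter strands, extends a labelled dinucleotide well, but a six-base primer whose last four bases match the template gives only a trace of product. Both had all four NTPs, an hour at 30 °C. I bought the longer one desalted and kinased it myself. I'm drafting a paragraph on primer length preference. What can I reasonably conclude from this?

You can conclude that this six-base preparation gives less product under your conditions, but not yet that the polymerase prefers shorter primers. I would check three other explanations, in this order:

1. The primers may differ in concentration or labelling. Desalted oligos retain truncations and salts, and incomplete kinasing leaves unlabelled primer that competes invisibly. Run both inputs on a 20 to 25% urea gel, gel-purify the hexamer if needed, and compare the fraction extended at equal concentrations. Spiking the hexamer preparation into the dinucleotide reaction will reveal inhibitory carryover, provided you include a clean hexamer to control for competition.
2. Pairing differs as well as length. The two unpaired bases or a different starting position could impair extension, so compare two-, four- and six-base primers ending at the same template position, including the paired four bases alone. Also try hexamers with only two or three matches. If the enzyme holds its template end rigidly, which yours may not, pairing past the base in the incoming nucleotide (+1) site can seat a primer poorly.
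3. With all four NTPs, de novo initiation, or possibly just an NTP occupying +1, may outcompete the hexamer. Preincubate it with the polymerase and promoter, then add only the NTPs needed for a short extension. If product appears but vanishes when you include the NTP matching the +1 base, shorten the overlap.

Take early points, such as 2, 5, 15 and 60 minutes, since an endpoint can hide rate differences. Natural transcription primers are longer and capped, so an uncapped hexamer says little about those.

For now, I would write: "Under the conditions tested, the dinucleotide was extended efficiently, whereas a partially complementary hexamer yielded only trace product."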